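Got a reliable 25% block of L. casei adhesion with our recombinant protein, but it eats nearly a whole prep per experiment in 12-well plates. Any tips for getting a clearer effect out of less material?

Move to 96-well plates. At 40 to 50 µl per well, you'll use about a tenth as much protein at the same concentration, leaving enough for more replicates and a threefold higher dose. Wash gently and skip the edge wells, or use 48-well plates if monolayers lift.

Preincubate the cells with protein for 30 to 60 minutes, then add bacteria in a small volume without washing. Try about ten bacteria per cell for 30 minutes, and include cell-free wells, since binding to plastic can mask blocking.

Run one dose series against a matched control protein. Full-length adhesins can sometimes bridge bacteria to cells, offsetting the block, so check by flow cytometry whether yours binds L. casei. If so, compare it with a fragment verified to bind only host cells. Otherwise, a plateau near 25% may be this adhesin's whole contribution, as L. casei has several. A knockout or protein-coated beads would then tell you more than extra protein would.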